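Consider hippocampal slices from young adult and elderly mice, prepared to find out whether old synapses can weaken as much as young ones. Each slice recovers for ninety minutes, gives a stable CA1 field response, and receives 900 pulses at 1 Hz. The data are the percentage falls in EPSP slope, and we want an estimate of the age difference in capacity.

The usual approach subtracts time-matched means, which confounds capacity with readiness. Write the measured depression as C × f(t), where C is capacity and f rises toward 1 over hours after dissection. The old-to-young ratio is then (C_old/C_young) × (f_old/f_young). If f rises more slowly in old tissue, equal capacities yield an apparent deficit even at identical t. The second factor drops out once both curves level off. Therefore, start trains about 5–7 hours after dissection. That window comes from rats, so plot depression against t for both mouse groups and confirm two plateaus.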